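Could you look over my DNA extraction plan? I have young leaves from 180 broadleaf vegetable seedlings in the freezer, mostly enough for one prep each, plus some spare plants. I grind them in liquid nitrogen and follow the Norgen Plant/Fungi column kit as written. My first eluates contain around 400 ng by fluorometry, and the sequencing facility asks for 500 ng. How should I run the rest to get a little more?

Do the ten-minute lysis at room temperature instead of 65°C. With this CTAB-based kit, young eudicot crop leaves often give about half again as much DNA without heat, and A260/A230 tends to improve.

The obvious move is to heat for longer, but released DNA only counts if it binds the silica. Heat may also dissolve polysaccharides and mucilage that hinder binding. That explanation is unproven and the evidence comes from one laboratory, so start with your spare plants.

1. Grind about ten frozen samples per species to fine powder. Divide each into two equal masses of up to 100 mg.
2. Add 500 µL Lysis Buffer L and 1 µL RNase A to each tube, and vortex for 20 seconds.
3. Hold one tube of each pair at about 25°C and the other at 65°C for 10 minutes, inverting two or three times. Avoid a cold bench, where CTAB can precipitate.
4. Mix in 100 µL Binding Buffer I and leave on ice for 5 minutes.
5. Spin through the filter column for 2 minutes at 20,000 × g, then finish as the kit directs.
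6. Measure yields by fluorometry. Look for A260/A230 near 2.0–2.2 and an intact high-molecular-weight gel band.
7. Calculate the fold change as exp(mean(ln(unheated yield / heated yield))), and run a Wilcoxon signed-rank test on the pairs. Analyze each species separately, since pooling can hide one that prefers heat.

Wherever the unheated tubes do better, process the real samples that way. A typical gain would take you past 500 ng, but dilute each eluate according to its own reading.

Do not make this a rule for every extraction. Expect no gain in Arabidopsis, and keep 65°C as your starting point for grasses and SDS-based kits.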